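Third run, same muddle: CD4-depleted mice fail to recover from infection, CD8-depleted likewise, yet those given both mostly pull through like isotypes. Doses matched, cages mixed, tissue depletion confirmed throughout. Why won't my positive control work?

Your double depletion probably is working, and three matching runs suggest the rescue is real. It isn't a reliable positive control, because a partial T cell response can be worse than none. This varies between models and the mechanism is unsettled, so check two possibilities.

1. Most likely, either subset left alone causes damaging inflammation, and removing both lets mice tolerate the infection. Expect milder histology despite high pathogen loads.
2. Alternatively, NK cells or other defenses compensate once both are gone. Expect low loads, and test by adding NK depletion.

Measure load and histology in all four groups just before they diverge, and check survivors for slow weight recovery and persistent infection at about three weeks. If that's ambiguous, compare TCR-deficient mice given CD4 cells, CD8 cells, both or neither.

Meanwhile, let flow cytometry be your depletion control, and use a known susceptible strain if you need a positive control for disease.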